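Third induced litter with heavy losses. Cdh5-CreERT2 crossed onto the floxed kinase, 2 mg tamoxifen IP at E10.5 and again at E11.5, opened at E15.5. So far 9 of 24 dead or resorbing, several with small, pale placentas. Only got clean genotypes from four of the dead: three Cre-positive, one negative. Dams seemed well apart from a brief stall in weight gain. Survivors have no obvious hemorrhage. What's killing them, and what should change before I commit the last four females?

My best bet is tamoxifen toxicity. Two 2 mg doses at midgestation can cause fetal loss and small placentas while the dam looks well. A real knockout phenotype comes next, and lack of hemorrhage doesn't exclude it. CreERT2 toxicity is third. Three Cre-positives out of four can't separate these, since you'd get at least that many about 30% of the time if half inherit Cre.

1. Genotype the 15 survivors first. Assuming half the conceptuses should be knockouts, a roughly even split favors the drug, whereas only three or four knockouts suggests a genotype effect. Check deletion too, since survivors may have escaped it. Small, pale placentas in Cre-negative survivors would also implicate the treatment.
2. Confirm that the dams are Cre-negative, because maternal endothelial deletion could harm the whole litter.
3. Reduce the exposure to a single gavage at E10.5 of about 50 mg/kg tamoxifen (1.5 mg for a 30 g dam), with progesterone at half that dose, as your animal protocol allows. If deletion is inadequate, try 1 mg on each of two days, again with progesterone. If losses persist, try a single 1 mg dose of 4-hydroxytamoxifen with progesterone.
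4. Pilot this in spare wild-type females mated to a Cre-positive male without the floxed allele, ideally carrying a reporter. Losses across genotypes implicate the treatment, while losses confined to Cre-positives implicate CreERT2. If you have no spares, use just one of the four first.
5. Open at E12.5 to E13.5, before dying embryos deteriorate. Record heartbeats, genotype rinsed embryonic tissue or yolk sac from every site, and fix each placenta and embryo.

Commit the remaining females once Cre-negative embryos survive at about 90% and recombination is adequate. If knockouts still die while both kinds of control do well, you have a phenotype, and should examine labyrinth and heart a day before the deaths begin. Before calling it endothelial, check for kinase loss in trophoblast too, since an E10.5 pulse with this driver can also recombine in the MCT1-positive syncytium, sinusoidal giant cells and invasive trophoblast.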